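Five weeks in dichromate is how long the egg-like oocysts of the gut parasite Eimeria should sit before sequencing. Freshly cleaned ones yield plenty of DNA, yet hardly any may be the parasite's, probably because host and bacterial DNA survives cleaning and takes weeks to decay.

I've also been reading about attaching thiols to very thin chitosan coatings on gold. More reagent gives more surface sulfur, which looks like success. But at high concentrations much of it sits on the metal while the coating thins. In both cases an accurate total gets the name of just one ingredient.

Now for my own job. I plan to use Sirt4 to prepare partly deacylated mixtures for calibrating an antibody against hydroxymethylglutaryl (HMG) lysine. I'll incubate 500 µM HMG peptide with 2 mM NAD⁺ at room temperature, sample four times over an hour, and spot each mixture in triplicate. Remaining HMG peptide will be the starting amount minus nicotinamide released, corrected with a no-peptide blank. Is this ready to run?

I too am naming a total after one contributor, so anything else that adds to it will be booked as product. Nicotinamide is my DNA yield or surface sulfur, and NAD⁺ hydrolysis is my foreign DNA or gold-bound thiol. My standards would hold more HMG peptide than their labels claimed. Unlike the parasite workers, I can't wait for the excess to decay, because the reaction itself makes it.

So the plan needs changing. HMG peptide is a good substrate, but it also prompts Sirt4 to hydrolyse NAD⁺ without removing the group, and a peptide-free blank misses that. Limited evidence puts product at about 40% of nicotinamide, a 2.5-fold overestimate that acetyl peptide doesn't show.

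Standards need accurate concentrations. I'll quench every sample, including time zero, with an equal volume of 0.5% trifluoroacetic acid, quantify both peptide forms by calibrated HPLC, and label the mixtures with those values.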